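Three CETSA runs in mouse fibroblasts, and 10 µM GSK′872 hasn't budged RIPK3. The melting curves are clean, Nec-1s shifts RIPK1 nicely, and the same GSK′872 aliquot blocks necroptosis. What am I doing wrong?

Probably nothing. GSK′872 binds and inhibits RIPK3 without detectably shifting the endogenous protein in mouse fibroblasts, so it isn't a usable CETSA positive control. The reason is unknown, but your controls show that the assay and compound both work.

Decide binding with recombinant mouse RIPK3 kinase domain, where GSK′872 does respond. Run a SYPRO Orange thermal shift with 30 µM GSK′872 as the control, then confirm by ADP-Glo with 1 µM.

If you need to pursue CETSA, three checks fit in one experiment, though I'd expect flat curves:

1. Look for a small shift with an isothermal dose response from 0.1 to 30 µM, at a temperature leaving about 30% of RIPK3 soluble.
2. Prevent washout. If you wash or trypsinise after dosing, keep GSK′872 in every buffer.
3. At 10 µM, GSK′872 can drive RIPK3 into an apoptotic complex with RIPK1, FADD and caspase-8. Check unheated samples for loss of soluble RIPK3 and for cleaved caspase-3. If you see either, shorten treatment to 20 to 30 minutes or dose lysate instead.

For cellular evidence, use NanoBRET or probe competition, backed by loss of RIPK3 phospho-T231/S232 and MLKL phospho-S345 after TNF, Smac mimetic and zVAD. Those blots can't stand alone, because RIPK1 inhibition also removes both signals. Without a working RIPK3 positive control, treat a flat curve for any test compound as inconclusive.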